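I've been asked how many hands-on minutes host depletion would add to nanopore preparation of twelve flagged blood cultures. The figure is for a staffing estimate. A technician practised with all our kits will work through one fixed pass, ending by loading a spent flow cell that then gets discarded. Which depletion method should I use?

Inexperience would inflate the timing, but this technician knows the kits.

I do notice a pretreatment feeding a fragile detector, where leftovers can smother the signal. Depleting flagged broth can produce DNA that kills pores, probably through carryover, and offers only about 1.6-fold more microbial data. If I wanted sequence, I'd extract untreated broth.

These extracts may well be impure too. But that can only mislead me if my answer depends on working pores, and mine comes from a stopwatch. The steps are fixed and nothing will be sequenced. I'll use our ordinary depletion kit as its instructions direct, time each manipulation for the twelve bottles, and report the minutes spent on depletion separately from the rest.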